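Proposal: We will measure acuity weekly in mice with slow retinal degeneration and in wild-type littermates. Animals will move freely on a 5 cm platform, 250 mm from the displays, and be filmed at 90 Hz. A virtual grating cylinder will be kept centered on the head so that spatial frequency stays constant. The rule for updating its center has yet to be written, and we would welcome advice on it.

Review: The missing rule will connect the animal's behavior to what the animal sees. It is tempting to treat that as a pure engineering problem and minimize delay. Yet compensation that a subject notices can disturb it, creating fresh error to compensate for, even with a flawless sensor.

In this rig, translating the cylinder makes bars grow on one side and contract on the other. Rapid translations can agitate mice, plausibly because the growth arrives just after their own movement and looks like something closing in. Each recoil then translates the cylinder again. The evidence is qualitative and thin, but the interruptions could depress measured acuity. Should the better-sighted littermates be more affected, you would understate the degeneration.

I recommend stating that recentering will be intentionally sluggish, with its speed chosen from behavior. Begin with a 60-frame moving average, about 0.7 seconds at your frame rate, and fill the buffer initially with the first valid position. Stripe rotation and scored head angles should bypass it. Avoid dead zones and speed-adaptive filters, both of which let large jumps through. The price is modest, up to roughly 4% in spatial frequency during a 10 mm offset.

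Set aside sessions with live mice, since a dummy cannot recoil. Log head and center, lengthen the window until self-renewing bouts cease, and retain it for both genotypes in every week.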